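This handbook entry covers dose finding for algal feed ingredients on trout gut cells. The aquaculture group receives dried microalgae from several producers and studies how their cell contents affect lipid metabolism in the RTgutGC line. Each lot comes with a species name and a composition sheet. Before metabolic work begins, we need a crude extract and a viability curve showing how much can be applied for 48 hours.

1. Wash every lot before disrupting it. Disperse gently at 10% w/v in isotonic medium, pellet at the lowest workable speed, and repeat, saving both supernatants. This step matters most, because direct homogenisation carries cultivation residues into the extract, where they can inflate toxicity modestly or by orders of magnitude, depending on the powder.
2. Refill to the initial volume and bead-homogenise at 4°C. Check microscopically, since unbroken algae withhold their contents.
3. Clear for 10 minutes at 200 × g, because harder spins may lose lipophilic material. Freeze aliquots at −70°C.
4. Test tenfold dilutions from 1% to 0.0001% beside unwashed extract and equivalent supernatant doses. This reveals whether toxicity was removable. A toxic final supernatant calls for further washing.
5. Assay protein and pigment in supernatants and extracts, because leakage from damaged algae also lowers apparent toxicity.
6. Work at half the washed limit and verify survival at 48 hours. The procedure rests on brief mammalian-cell exposures, so its benefit in trout cells needs checking.
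7. For questions about the feed as eaten, study both fractions, since washing may remove relevant compounds.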